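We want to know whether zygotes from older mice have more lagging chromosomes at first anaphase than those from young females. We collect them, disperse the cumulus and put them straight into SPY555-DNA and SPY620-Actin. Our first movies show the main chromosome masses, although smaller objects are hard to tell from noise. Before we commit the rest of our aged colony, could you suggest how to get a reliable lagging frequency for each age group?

Take the zona pellucida off before staining, in both age groups. A laggard is a small, faint object, so weak labeling will make you undercount however carefully you score. Small as these dyes are, zona removal is reported to boost zygote labeling substantially. More dye or light is a poor first remedy, since either could disturb the very division you are scoring.

1. Place a few zygotes in acid Tyrode's, keep them in view, and recover them as soon as their zonae dissolve.
2. Rinse at once through several KSOM drops. Handle them gently, as they will be sticky and delicate.
3. Label for 1.5 hours in 500 µL KSOM with SPY555-DNA at 1:1,000 and SPY620-Actin at 1:2,000. Use 37°C, humidified 5% CO₂ and no oil.
4. Wash into medium with 1:1,500 of each dye, load the chamber, and then add mineral oil.
5. Find new exposures on zona-free pilot embryos. Your present settings may saturate the chromosome masses, obscuring nearby laggards and delivering needless light. Leave headroom at metaphase.
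6. Confirm the benefit on embryos from young females first, because it is one group's unquantified finding. Stain intact and stripped siblings in parallel and image at the same unsaturated settings. Subtract background, then divide stripped by intact intensity for each channel.
7. Compare mitotic timing and cleavage with unstained intact and unstained stripped embryos at both ages. This helps separate harm from acid and harm from dye or light.
8. Score movies blind to age, with a definition of lagging fixed beforehand. Divide the number of embryos with a laggard by the number with a scorable anaphase, report exclusions, and account for embryos sharing a mother.

Keep your earlier movies out of this comparison. If the age groups differ in preparation, better detection in one could pass for an effect of age.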